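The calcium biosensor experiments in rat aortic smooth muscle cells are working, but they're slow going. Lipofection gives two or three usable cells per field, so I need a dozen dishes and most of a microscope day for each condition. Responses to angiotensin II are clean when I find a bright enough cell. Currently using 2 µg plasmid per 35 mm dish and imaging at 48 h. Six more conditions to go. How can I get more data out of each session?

The biggest gain will come from having more labelled cells per field. Unless you need the biosensor for a particular compartment or to mark cotransfected cells, I'd switch to a calcium dye, which labels nearly every cell. Load 2 to 5 µM Fluo-4 AM or Cal-520 AM with 0.02% Pluronic F-127 for 30 to 45 minutes, wash, and wait 20 minutes before imaging. Fura-2 is better for comparing resting levels if you have 340/380 nm excitation. Three or four dishes per condition should then be ample.

If you need the sensor, these are the options in the order I'd try them:

1. Image more area per addition. Use a 10x or 20x objective with 2 × 2 binning, which may also make dimmer cells usable. With a motorised stage, mark three or four nearby fields beforehand and cycle through them every 2 seconds or so, provided that still captures the peak.
2. Give lipofection one optimisation round with the TBK1/IKKε inhibitor MRT67307, since innate sensing of plasmid DNA appears to suppress expression in these cells. Compare 0.5 and 1 µg DNA per dish with 0, 2 and 5 µM inhibitor, in low-passage cells at 70 to 80% confluence. Add it just before the complexes, leave both on overnight, wash out at about 24 h and image at 48 h. More protein may not mean more usable cells, so count them, and check that angiotensin II responses match those without inhibitor.
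3. Use adenovirus if your sensor is available that way and you have biosafety approval. It usually transduces most of these cells. Test MOIs of about 10, 30 and 100, and take the lowest that gives a good signal at 48 h.
4. Try nucleofection if you have access to it. It generally beats lipid in smooth muscle and uses your existing plasmid, though you should plate extra cells to cover losses.

Eight-well glass-bottom chambers will also cut changeover time and let you run several conditions alongside a control. Stimulate each well only once, because angiotensin II responses desensitise. If you change method, repeat one finished condition to link the datasets, and spread each condition over at least three independent cultures, since extra cells don't replace biological replicates.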